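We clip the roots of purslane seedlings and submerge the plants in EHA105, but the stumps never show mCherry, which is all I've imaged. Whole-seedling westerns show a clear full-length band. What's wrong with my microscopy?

Probably nothing is wrong with your microscopy. My best bet is that the mCherry is in a part you haven't imaged. Submerging exposes the whole seedling, and the wound site doesn't predict where expression appears. In some seedlings EHA105 gives expression mainly in the cotyledons and little or none in the roots, even clipped ones, though you'll need to check that in purslane. A whole-seedling western can't tell you where the protein came from.

These are the possibilities, in the order I'd check them:

1. The expression is in the shoot. Image whole seedlings at low magnification two to four days after inoculation, especially both faces of the cotyledons and the shoot apex. Look for scattered cells or patches, and compare with empty-vector seedlings at identical settings, since chlorophyll and purslane's betalains can complicate imaging.
2. The band comes from the bacteria. Promoters such as 35S can be active in Agrobacterium, and rinsing won't remove all the cells. If your mCherry has no intron, blot a pellet of the culture. A band there makes this a real possibility, and an intron-containing version will settle it.
3. The signal is too faint or your settings miss it. This mainly becomes a concern if the stumps themselves are positive by western. Check a known mCherry sample, exciting near 560 to 590 nm and collecting about 600 to 640 nm to exclude most chlorophyll. Use fresh tissue mounted in water.

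The quickest way to sort these out is to image a batch from top to bottom, then divide it into cotyledons, hypocotyls and stumps, pooling 10 to 20 seedlings. Blot equal protein from each beside the bacterial pellet and empty-vector seedlings. Stain with Ponceau to check loading, because Rubisco is no use for roots.

If the cotyledons light up and you just need transient expression, work with those. Compare clipped and intact seedlings before dropping the clipping, because it can raise the share of seedlings that express even when the stumps stay dark. If you need transformed roots, switch to Agrobacterium rhizogenes, such as K599, on cut hypocotyls and screen the new roots for mCherry after two to four weeks.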